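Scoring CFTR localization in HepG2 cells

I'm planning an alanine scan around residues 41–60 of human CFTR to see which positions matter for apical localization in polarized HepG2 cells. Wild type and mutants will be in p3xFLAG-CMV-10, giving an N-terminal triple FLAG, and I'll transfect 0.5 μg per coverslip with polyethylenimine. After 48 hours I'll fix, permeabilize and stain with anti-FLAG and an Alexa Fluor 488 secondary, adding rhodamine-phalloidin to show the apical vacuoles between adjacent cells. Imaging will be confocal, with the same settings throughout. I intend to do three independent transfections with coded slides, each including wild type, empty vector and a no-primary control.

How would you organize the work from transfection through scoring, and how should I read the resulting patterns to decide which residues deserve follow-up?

Only cells that are both transfected and polarized are informative. With roughly 100,000 cells per coverslip, 10% transfection and 20–30% bordering a vacuole, about 2,000–3,000 should qualify, comfortably more than needed. CFTR reaches the surface within a few hours of synthesis, whereas vacuoles take days to develop, so 48 hours suffices if polarization is already under way.

The triple FLAG could disturb a nearby targeting determinant, but it adds only about 3 kDa, some 40 residues upstream, and is shared by every construct. To defeat the screen it would have to largely abolish wild-type apical delivery, which is unlikely and would show in the control.

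Folding matters more to the interpretation. Residues 41–60 lie in the lasso region, and even wild-type CFTR often matures at only roughly 20–40% efficiency when overexpressed. A destabilizing alanine can therefore remove apical signal by preventing ER exit, without affecting sorting.

Seed cells one to two days before transfection, keep DNA and polyethylenimine constant, and collect unsaturated z-stacks. Select vacuoles in the phalloidin channel, then score about 100 adjoining FLAG-positive cells per construct per transfection, within a common, moderate brightness range. Classify them as apical, apical plus basolateral, basolateral or intracellular, and record vacuole frequency. Use the negative controls to set background. Native alanine 46, like any other alanine in the stretch, needs a different substitution.

Follow up residues whose apical fraction falls consistently below that of the accompanying wild type. Basolateral or nonpolar surface staining is the strongest sign of altered sorting. Reticular staining suggests ER retention, puncta suggest altered endocytosis or recycling, and a wild-type pattern means that the side chain is individually dispensable. Immunoblot the hits for mature band C versus immature band B, and prioritize those that mature normally yet mislocalize.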